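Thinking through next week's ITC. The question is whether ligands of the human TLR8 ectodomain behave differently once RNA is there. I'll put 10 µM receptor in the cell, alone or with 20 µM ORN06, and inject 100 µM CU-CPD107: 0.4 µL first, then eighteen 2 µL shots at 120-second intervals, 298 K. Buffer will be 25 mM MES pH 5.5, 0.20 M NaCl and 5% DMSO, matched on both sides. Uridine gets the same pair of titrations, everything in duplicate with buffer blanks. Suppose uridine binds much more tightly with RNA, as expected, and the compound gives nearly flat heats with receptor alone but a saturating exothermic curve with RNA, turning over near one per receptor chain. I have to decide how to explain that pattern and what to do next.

A standard ITC fit assumes one kind of binding partner, measurable enthalpy, and a concentration comfortably above the dissociation constant. I'll check those against this mixture.

First, the RNA is a second possible partner. With 20 µM ORN06, about 10 µM could remain free, so turnover near one per receptor chain doesn't by itself exclude RNA binding, and buffer blanks wouldn't either. However, a saturating curve would require a short, flexible oligonucleotide to bind this small compound with low-micromolar affinity or better in 0.20 M salt. That seems unlikely. TLR8, by contrast, has a small-ligand pocket known to cooperate with a separate RNA site, and uridine shows that this coupling works in my preparation.

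Second, what do flat heats exclude? Assuming a 200 µL cell, I finish at only about 17 µM compound, or two per chain. A dissociation constant of roughly 50 to 100 µM would leave most sites empty and give small, slowly changing heats. Binding with little enthalpy at 298 K would also look flat. That is a real limit on what I can say about receptor alone, and uridine without RNA may look shallow too. The matched DMSO and blanks should take care of dilution heat.

I'd explain the pattern as RNA promoting compound binding to TLR8, most likely through cooperativity like that seen with uridine, at about two molecules per receptor dimer. I'd report binding without RNA as undetected under these conditions, without claiming it is absent or assigning a fold change in affinity. Next I'd titrate compound into ORN06 alone, expecting only dilution heats, and repeat receptor alone at higher concentrations, as solubility permits, and at a second temperature. Competition with uridine in the presence of RNA would then test whether they share a pocket.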